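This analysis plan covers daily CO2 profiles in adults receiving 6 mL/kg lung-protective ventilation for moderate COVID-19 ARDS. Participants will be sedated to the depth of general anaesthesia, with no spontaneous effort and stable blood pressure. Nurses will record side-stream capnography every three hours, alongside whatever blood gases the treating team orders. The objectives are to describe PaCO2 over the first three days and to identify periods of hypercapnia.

Measurement. Unmodified end-tidal values will not represent PaCO2, because dead-space dilution puts them around 10 mm Hg too low in this population and would conceal hypercapnia. Once a clinician confirms that a pause is tolerable, the ventilator will be set briefly to 10 breaths per minute, with an inspiratory-to-expiratory ratio close to 1:2. After a 10-second hold at end-inspiration, PCO2 will be taken at the close of the first 4-second exhalation. Protective settings will then resume.

Interpretation. This procedure cancels the mean shortfall and cuts scatter by about half. Values will be treated as averaging 1–2 mm Hg above pre-hold PaCO2, with individual errors of up to about 8 in either direction. Agreement with blood will not be reported as loss of dead space.

Screening. Readings above roughly 48 mm Hg will flag hypercapnia. False alarms should be few, but a fifth to a third of cases may be missed. These figures are approximate and likely to flatter the test, so we will check flags against the clinical gases.

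Decision rule. Profiles will use post-hold values. Arterial sampling will replace them in severe ARDS, instability, suspected embolism or obstruction, and wherever an 8 mm Hg error would alter therapy.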